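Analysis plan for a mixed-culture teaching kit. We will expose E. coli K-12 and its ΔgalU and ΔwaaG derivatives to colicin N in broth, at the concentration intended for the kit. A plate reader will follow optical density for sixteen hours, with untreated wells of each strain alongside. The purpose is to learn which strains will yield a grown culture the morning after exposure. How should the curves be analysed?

Compare each treated strain with its own untreated wells across the full sixteen hours, and take the answer directly from growth.

These mutants cause trouble when one is assumed to be receptor-free and used as a negative control. In short potassium efflux runs, the supply mutant ΔgalU responds almost like wild type while the transferase mutant ΔwaaG does not respond, although both are partly sensitive by growth. Our question, however, is whether these particular strains grow after exposure. Neither stands in for a receptor-free cell, and the answer holds whatever explains their efflux behaviour. A growth assay is the right test, and we need no efflux measurements or lipopolysaccharide gels.

The analysis will proceed as follows.

1. Start all strains at the same density in the kit's broth and at its incubation temperature. Use three independent cultures per strain, each split into treated and untreated wells.

2. Subtract the reading of sterile broth at each time point, and average technical replicates within each culture.

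3. Confirm that untreated wells grow and that colicin inhibits the parent. Repeat any plate that fails either check.

4. Plot the complete curves. Treated ΔwaaG cultures can look dead for about three hours and then recover, so an early flat stretch will not be scored as failure to grow.

5. For each culture, divide the treated density at sixteen hours by the untreated density. Also calculate the delay as the difference between the times at which treated and untreated wells reach a density fixed in advance. Record wells that never reach it as such.

6. Report the mean and spread of the endpoint ratio and delay for each strain, describing the results as growth after exposure at this concentration.

We will list a strain as suitable for the kit if all three treated cultures reach the preset density by sixteen hours.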